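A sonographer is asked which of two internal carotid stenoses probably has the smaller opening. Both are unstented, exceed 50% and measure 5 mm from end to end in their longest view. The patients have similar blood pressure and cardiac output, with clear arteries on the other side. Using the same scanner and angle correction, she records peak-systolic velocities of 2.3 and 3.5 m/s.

Blood flow Q crossing area A has mean velocity Q/A. At comparable flow, area therefore falls as velocity rises.

That inference can mislead when lengths differ and reach about 7 mm or more, because longer lesions tend to run faster at equal area. Velocity is then modelled against length divided by area, although evidence is mixed and needs checking against local reference imaging.

Here both lesions measure 5 mm, so length cannot explain the difference. Rank them by velocity as usual. The stenosis at 3.5 m/s is probably tighter.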